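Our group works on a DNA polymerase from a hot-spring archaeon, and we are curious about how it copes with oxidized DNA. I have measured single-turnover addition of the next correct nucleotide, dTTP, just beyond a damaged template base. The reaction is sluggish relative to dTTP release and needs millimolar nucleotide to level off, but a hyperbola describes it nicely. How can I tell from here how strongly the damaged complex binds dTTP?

Treat the midpoint you have as a Km, and determine affinity with chemistry switched off. Slow incorporation and a good fit do not exclude a weak second dTTP interaction that boosts the rate. This could make binding look several times, even ten times, weaker than it is. The idea comes from modelling one polymerase on one mismatch, so it needs testing on your lesion.

First, find a fingers-domain label that reports dTTP binding without disturbing activity or fidelity. Some polymerases move too little to give a signal. Using excess damaged template annealed to a dideoxy primer, titrate upward from low micromolar dTTP. Fit the net Kd after dilution and inner-filter corrections.

Cross-check by stopped-flow, keeping temperature and free magnesium unchanged. Fitting kobs = kclose[dTTP]/(Kground + [dTTP]) + kopen gives the initial binding constant and the closing and opening rates, from which net Kd = Kground/(1 + kclose/kopen).

Then repeat with an unblocked primer to expose dideoxy effects, and fit fluorescence and product data simultaneously. If binding still saturates before the rate does, test an activated branch. Publish net Kd and Km separately.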